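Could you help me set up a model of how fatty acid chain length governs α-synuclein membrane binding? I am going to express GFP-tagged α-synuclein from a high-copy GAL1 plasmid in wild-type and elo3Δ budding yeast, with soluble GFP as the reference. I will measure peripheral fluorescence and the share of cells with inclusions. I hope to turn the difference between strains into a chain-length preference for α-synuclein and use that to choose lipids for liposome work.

Your images will reflect both the protein's own properties and the cell's response to disrupted sphingolipid synthesis. In elo3Δ cells, even overexpressed GFP with a short plasma membrane anchor collects in inclusions in most cells, whereas soluble GFP remains diffuse.

Before modeling, attach the Ste18 tail to GFP's C terminus. Image it beside your two constructs in both strains, at comparable abundance, after 6 hours of induction. If it shifts as α-synuclein does, don't convert that shift into an α-synuclein binding preference. Measure binding directly on liposomes spanning several chain lengths instead.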